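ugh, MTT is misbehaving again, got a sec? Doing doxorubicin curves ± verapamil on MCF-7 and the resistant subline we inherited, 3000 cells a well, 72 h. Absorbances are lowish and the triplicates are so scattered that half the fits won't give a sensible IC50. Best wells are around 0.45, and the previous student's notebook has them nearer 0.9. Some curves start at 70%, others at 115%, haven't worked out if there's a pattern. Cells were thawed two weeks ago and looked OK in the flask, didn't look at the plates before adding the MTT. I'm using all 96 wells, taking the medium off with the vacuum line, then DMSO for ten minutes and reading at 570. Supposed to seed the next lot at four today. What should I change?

Drop the vacuum line first. My bet is you're sucking off cells and formazan, which would give both low readings and scatter. Tilt the plate and pipette the medium off slowly, then add 100 to 150 µL DMSO and shake for 15 minutes in the dark, checking that the crystals have dissolved.

Next I'd suspect edge evaporation and uneven seeding, especially if your controls sit in an outer column, which could explain curves starting at 70% or 115%. At four, fill the perimeter with 200 µL PBS and use the inner 60 wells. Break up clumps, remix the suspension every couple of rows, and leave the plates level for 20 minutes before incubating. Give each line six vehicle and six verapamil-only wells, and normalise each curve to its matching control, since verapamil can affect growth itself.

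The cells may also just be growing slowly. Keep 3000 for the curves, but seed a spare plate at 3000, 5000 and 8000 to find a density that gives about 0.8 to 1.0 without reaching confluence.

This time, look at the wells before adding MTT (0.5 mg/mL, three to four hours) and after removing it. Patchy cells beforehand mean seeding, evenly sparse cells mean growth, and new bare patches mean aspiration. If you still lose crystals, leave the medium on and solubilise overnight with 100 µL of 10% SDS in 0.01 M HCl.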